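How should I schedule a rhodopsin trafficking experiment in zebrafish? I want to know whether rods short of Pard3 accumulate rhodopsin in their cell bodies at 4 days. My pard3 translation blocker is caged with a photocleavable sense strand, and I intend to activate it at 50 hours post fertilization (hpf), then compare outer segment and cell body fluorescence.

Move your UV step to about 30 hpf, and allow at least 20 minutes. Uncaging at around 42 hpf or later gives little or no phenotype at 4 days, so normal trafficking could mislead you. The evidence for that is informal, and the cause is unknown. Early uncaging more than halves the apical share of cell length, but also costs about half the rods, so collect extra larvae. Compare with injected siblings kept from UV, and stain for Pard3 loss before concluding that rhodopsin travels normally without it.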